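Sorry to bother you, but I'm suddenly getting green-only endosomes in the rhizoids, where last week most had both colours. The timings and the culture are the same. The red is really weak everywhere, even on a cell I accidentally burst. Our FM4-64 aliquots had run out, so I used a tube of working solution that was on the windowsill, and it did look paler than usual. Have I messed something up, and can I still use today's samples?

It's almost certainly the dye, and that's easily fixed. FM4-64 is light sensitive, and dilute solution keeps poorly, so the windowsill tube has probably faded. Your burst cell is the best clue, because its exposed membranes should stain brightly whether or not endocytosis is working. The green-only endosomes most likely just contain too little working dye to see.

Today's images are still useful for the number, size and movement of green spots, provided the cells look healthy. Leave them out of any overlap or uptake analysis, though, since turning up the red won't make them comparable with last week's.

Here's what I'd do next:

1. Set that tube aside, mark it as suspect and tell anyone else who might use it.

2. Borrow some properly stored stock or dissolve a new vial, then make fresh working solution at your usual concentration.

3. Stain one spare sample and image it with last week's saved settings. Bright cell outlines within a few minutes, followed by double-labelled endosomes at your usual time, confirm that it was the dye.

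4. If the red is still weak, check the laser, emission window and detector gain, and try a known red fluorescent slide. If that is dim too, ask whoever looks after the microscope.

If you can get good dye today, unstained material from the same culture will give you a perfectly valid experiment. You can also restain the samples you've used for a quick look, but I wouldn't pool them with your timed data, as they've had extra handling and an earlier dose. If you have to order dye, subculture now as needed so you have material of the right age when it arrives.

When you make the new stock, freeze single-use aliquots in the dark at minus 20 °C, and dilute one on the day in a foil-wrapped tube. Noticing the pale colour was a good catch, so put that in your notebook beside today's files.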